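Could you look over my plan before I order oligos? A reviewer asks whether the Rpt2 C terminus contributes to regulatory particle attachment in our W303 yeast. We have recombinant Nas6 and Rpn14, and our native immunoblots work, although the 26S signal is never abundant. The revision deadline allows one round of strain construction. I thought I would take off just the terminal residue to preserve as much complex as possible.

Most people would start with that gentle edit, but in Rpt2 it leaves proteasomes resistant to Nas6 even though the tail contributes to stability. You would spend your one round on an uninterpretable negative.

1. Order oligos that delete the last three residues, the full HbYX motif. Your worry about material need not decide this, because the mutant is viable and has enough 26S to work with.
2. Extract mutant and parent in 1 mM ATP and 5 mM magnesium chloride. Using ATPγS instead would hide nearly all the effect.
3. Set up 0, 0.1 and 1 µM Nas6, with Rpn14 as a negative control. Rpt2 responds more modestly than Rpt3 or Rpt5, so reserve protein for higher doses. Wild type withstands 10 µM.
4. Blot native gels for regulatory and core particles. Require both depletion of doubly capped complexes and accumulation of free regulatory particle, relative to untreated extract.
5. Since support for the Rpt2 effect is qualitative, confirm it by overexpressing Nas6 and scoring growth at high temperature.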